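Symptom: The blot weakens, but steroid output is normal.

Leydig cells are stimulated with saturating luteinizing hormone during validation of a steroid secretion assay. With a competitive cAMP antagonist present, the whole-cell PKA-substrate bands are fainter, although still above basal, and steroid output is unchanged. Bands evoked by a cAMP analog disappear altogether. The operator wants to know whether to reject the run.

**Likely cause:** This pattern is expected when secretion has more reserve than bulk phosphorylation. A small amount of active PKA may sustain maximal steroid production while many other substrates lose phosphate. An antagonist that silences an analog can remove just part of a receptor's signal. Requiring the assays to agree would therefore discard valid runs.

**Action:** Keep the run if its routine controls pass. Express blot inhibition as 1 − (stimulated minus basal with antagonist)/(stimulated minus basal without antagonist), and compare hormone and analog at doses producing similar phosphorylation.

Dilute the hormone through its whole active range, with and without antagonist, measuring cAMP, bands and steroid. Record both the plateau and the ratio of inhibited to control EC50. A rightward shift with an intact plateau reveals inhibition that the saturating dose concealed.

**If there is no shift:** Try PKI and an inactive control, with delivery confirmed by blot, before calling secretion PKA-independent.

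**Limit:** This guidance extrapolates from smooth muscle, so set acceptance ranges from your own curves.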